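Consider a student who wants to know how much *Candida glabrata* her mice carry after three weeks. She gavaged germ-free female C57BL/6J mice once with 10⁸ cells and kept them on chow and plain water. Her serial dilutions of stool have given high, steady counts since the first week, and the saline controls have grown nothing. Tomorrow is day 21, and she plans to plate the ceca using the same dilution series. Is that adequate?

Sparse counts are a concern when this yeast faces an intact bacterial community. There it may persist at around 10³ CFU/g of cecum or disappear within days. Laboratories differ, so you would check with a plain-water pilot and undiluted plating.

But her mice are germ-free. They have no bacterial competitors, and her stool counts already show abundant, stable carriage. She should go ahead with ordinary serial dilutions, choose countable plates, and correct for dilution, volumes and sample mass to report log CFU/g for each mouse.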